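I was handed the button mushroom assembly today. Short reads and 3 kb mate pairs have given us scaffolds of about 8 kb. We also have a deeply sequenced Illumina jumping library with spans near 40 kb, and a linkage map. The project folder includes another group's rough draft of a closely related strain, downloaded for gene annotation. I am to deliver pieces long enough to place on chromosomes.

A read pair ties together only the two places where its ends land. Mine land about five scaffolds apart, so neighbors will seldom be linked, however deep the library. I would get interleaved chains, each recording the others' sequence as gaps, and an inflated genome.

I therefore need shorter links first, and that annotation draft can supply them for free. Its roughness is acceptable, since an independent assembly mostly breaks where ours does not.

I will check collinearity against the linkage map, because copied order could conceal a rearrangement. Next I will align the drafts, set the identity cutoff from single-copy divergence, and chain hits into unique anchors. Where our scaffolds lie consecutively on one of theirs, with at least two pieces of support, I will join them. I will take order, orientation and rough spacing but no bases, so strain differences stay real. The jumping library goes in after that, and the map last.

This approach has had little testing across organisms, so I will compare the final span with a genome size estimated from our original scaffolds plus unassembled reads.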